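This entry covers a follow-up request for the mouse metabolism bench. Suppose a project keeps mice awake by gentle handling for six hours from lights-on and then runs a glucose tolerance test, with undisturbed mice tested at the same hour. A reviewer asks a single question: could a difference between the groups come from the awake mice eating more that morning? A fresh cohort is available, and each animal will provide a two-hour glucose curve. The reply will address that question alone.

1. **Confirm the scope of the request.** Claims about sleep itself need special care, because mice kept awake can drop about 5% below their usual weight with food in reach and little extra eaten. The picture varies by lab, and intake can also more than double. For such claims, check your own animals' intake and weight, and if weight drops, try sleepers fasted to the same loss as a provisional control. Here the reviewer asks only about extra eating, which ordinary food removal tests directly.

2. **Randomise mice to handling or rest, each with or without chow.** The fed pair of groups measures the effect in this cohort. The unfed pair shows whether it occurs when neither group can eat.

3. **At lights-on, remove food from both unfed groups for the full six hours.** Leave water available and clear any fragments from the bedding, since hidden food would defeat the comparison.

4. **Measure consumption in the fed groups, subtracting spillage.** This tells you whether handled mice actually eat more in our rooms.

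5. **Start all glucose tests at hour six, with no food available during testing.** Use the same dosing rule and sampling times throughout, and alternate between groups. A delay or an intervening meal would add a new difference.

6. **Calculate the area under each curve.** Estimate the handled-minus-rested difference under each feeding condition, then test the interaction between handling and food. A significant result in one pair and a nonsignificant result in the other does not by itself show that the effects differ.

7. **Answer the question as asked.** An effect that persists without food does not require extra eating. One that clearly shrinks or vanishes, where fed handled mice did eat more, supports a role for feeding. Neither conclusion depends on the groups losing equal weight, so use ordinary food withdrawal and add no weight-matched group.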